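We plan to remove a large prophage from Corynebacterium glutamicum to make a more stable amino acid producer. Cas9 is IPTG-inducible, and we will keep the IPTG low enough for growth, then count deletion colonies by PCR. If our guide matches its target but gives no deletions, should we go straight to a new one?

Try a short, strong induction first. It rescues some guides that fail mild copper induction in Myxococcus xanthus, though the evidence is scant and may not extend to your system.

Divide one preculture into uninduced, mildly induced and pulsed portions. As an unvalidated starting point, pulse for one generation at five times the growth-stopping IPTG concentration. Plate without inducer, count survivors, screen about 300 colonies each by PCR, and repeat. Ease the pulse if few survive. Given enough survivors, adopt it if deletions increase, and switch guides if none appear.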